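Dear student,

Whatever a model is forbidden to adjust, it makes up for elsewhere.

Geneticists comparing pooled knockdown screens often divide each strain's log change in abundance by the generations grown. That imposes proportionality. When the real relation bends, possibly because counts hit a floor, the mismatch emerges as genes that seem to matter in only one condition.

Molecular modellers sometimes fix single-atom energies from their training average. The fitted interactions distort to compensate. Ordinary tests look fine, yet an unsampled barrier can become a drop, probably because the model lacks a deep binding well. In both cases, an untested choice corrupts the estimates.

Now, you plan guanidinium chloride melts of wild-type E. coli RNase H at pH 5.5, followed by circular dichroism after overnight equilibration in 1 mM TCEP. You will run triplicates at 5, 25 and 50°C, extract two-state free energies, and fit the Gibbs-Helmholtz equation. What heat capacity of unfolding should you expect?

Your untested choice is two-state behaviour at every temperature. Like proportionality or those atomic energies, it cannot yield, so the curvature, ΔCp, must. With three temperatures and three parameters, the fit will look perfect regardless.

No analogy gives the direction, but it is known for this protein: your coldest point will sit too high, flattening the curve. Expect ΔCp roughly a quarter too low.

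The wild type's apparent ΔG levels off below 15°C instead of falling. Nobody knows the mechanism, but it depends on one cysteine and persists in TCEP, so take no comfort from the well-behaved cysteine-free variant. Please run duplicates at 15, 25, 35, 42 and 50°C, provided native baselines and solubility hold. If you keep 5°C, compare it with the warmer curve's extrapolation and report it, but leave the plateau out of the fit.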